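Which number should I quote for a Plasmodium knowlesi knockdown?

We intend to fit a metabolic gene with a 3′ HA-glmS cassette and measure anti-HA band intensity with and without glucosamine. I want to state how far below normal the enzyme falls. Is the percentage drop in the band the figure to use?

That percentage could overstate the shortage, since your tagged line may start above normal. In P. falciparum 3D7 trophozoites, this cassette more than doubles pfut expression. Treat that as something to check in P. knowlesi, without assuming the same shift.

Culture parent and tagged clones with and without glucosamine, following growth and confirming that the parent tolerates the dose. Blot matched stages with an antibody to the native enzyme, since anti-HA cannot detect the parent's protein. Correct for loading, then quote the treated clone's signal divided by the untreated parent's.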